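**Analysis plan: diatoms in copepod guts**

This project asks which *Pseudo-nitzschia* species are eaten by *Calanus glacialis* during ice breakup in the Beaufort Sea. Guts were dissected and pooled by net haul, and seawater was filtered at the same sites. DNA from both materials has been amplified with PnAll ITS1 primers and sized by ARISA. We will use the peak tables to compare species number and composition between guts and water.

Only peaks with a confirmed *Pseudo-nitzschia* identity will enter the primary comparison. The primers also amplify *Fragilariopsis oceanica*, which is common around sea ice and yields a product within the target size range. Counting it would double the apparent richness of a gut containing one target species. Unequal amounts in guts and water could also imitate selective feeding on *Pseudo-nitzschia* species.

**Sizing.** We will derive our instrument's offset from sequenced products and bin corrected lengths at single-base resolution.

**Assignment.** Each peak will receive one of these labels.

| Corrected length (bp) | Label |
|---|---|
| 142 | *P. pungens* |
| 147 | *P. obtusa* |
| 150, 151 | *P. seriata* (150 also fits *P. australis*) |
| 168 | *P. delicatissima* |
| 178 | *P. arctica* |
| 180 | *P. granii* |
| 190 | Non-target *F. oceanica* |
| Any other | Unassigned, possibly another genus |

The entries for *P. arctica* and *P. granii* already allow for their running 1 bp longer than predicted.

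**Outcomes.** Richness will be the number of confirmed species, with both *P. seriata* genotypes merged. An upper estimate will add unassigned peaks. Each proportion will equal that species' signal divided by the sample's summed target signal. Samples lacking targets will have zero richness and undefined proportions. *F. oceanica* and unassigned peaks will each be reported as a share of all signal.

**Verification.** We will repeat the comparison with unassigned peaks in the denominator and sequence any that change its interpretation. Frequent peaks will be sequenced at the outset and at intervals. Available regional diatom sequences will be searched for primer sites and expected product sizes.

**Interpretation.** Proportions will refer to amplified ITS1 copies and will not be read as cells eaten, since the calculation lacks validation against cell counts. Any comparison with published values will use their signal measure, threshold and denominator.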